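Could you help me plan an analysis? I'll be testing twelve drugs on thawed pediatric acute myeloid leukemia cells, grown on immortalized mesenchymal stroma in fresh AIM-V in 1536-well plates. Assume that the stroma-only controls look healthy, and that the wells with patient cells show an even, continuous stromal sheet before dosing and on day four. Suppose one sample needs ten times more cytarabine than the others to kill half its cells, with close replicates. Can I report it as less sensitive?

Yes, on those assumptions you can analyze it in the ordinary way.

Potency estimates in this assay become suspect when the added leukemia cells strongly detach the stromal layer. Holes then appear within a day and develop into dense mixed clumps, while stroma-only controls stay intact. That is the circumstance in which I would ask for a repeat with stroma-conditioned medium alongside fresh.

What decides your case is the continuous sheet in the wells containing patient cells, both before dosing and at readout. Those are the right wells to judge by, and an intact layer in fresh medium is what most screens give. You have no reason to change medium or spend another vial on a comparison.

Normalize the live leukemia counts to each sample's own vehicle-treated cocultures. Fit the dose-response curves, confirm that your doses span the half-lethal point, and calculate each half-maximal lethal concentration with its confidence interval. Then report the tenfold shift as lower cytarabine sensitivity in this assay, and keep your current protocol.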